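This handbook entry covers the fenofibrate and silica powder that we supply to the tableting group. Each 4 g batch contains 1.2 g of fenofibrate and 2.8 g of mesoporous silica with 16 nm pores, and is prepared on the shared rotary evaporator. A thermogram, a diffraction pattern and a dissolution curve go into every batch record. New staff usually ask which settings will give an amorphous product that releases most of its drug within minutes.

1. Dissolve the drug in 50 mL of ethyl acetate, which dissolves it well, and add the silica.
2. Evaporate at 77 °C, vented, at about 50 rpm. This step matters most, probably because heat keeps the drug dissolved while it enters the pores. The customary 40 °C under vacuum leaves crystals and slows release.
3. Once no liquid shows, dry below 10 mbar for 30 minutes and check residual solvent. Earlier vacuum would cool the solution.
4. If release disappoints, verify step 2 before lowering the loading, because cool evaporation can mimic overloading.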